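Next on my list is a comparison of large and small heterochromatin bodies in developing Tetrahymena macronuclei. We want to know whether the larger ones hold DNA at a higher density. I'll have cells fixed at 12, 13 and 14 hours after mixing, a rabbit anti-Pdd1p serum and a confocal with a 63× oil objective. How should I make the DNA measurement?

Whatever I choose, I'll be measuring a label and inferring the DNA beneath it, inside an unusual structure. A label's yield needn't be the same everywhere. If it drops far enough within a structure, dense material reads as sparse.

I would ordinarily reach for DAPI, but Pdd1p bodies take that stain poorly. Large ones might look darkest simply because less surrounding light blurs into them, and I'd decide that bodies lose DNA as they grow. Their intense staining with anti-DNA antibody suggests instead that they are places where DNA is concentrated. It's tempting to blame DAPI's AT preference and order an intercalator, but the cause hasn't been identified, and any substitute would need validating against the antibody anyway.

My main label will be a mouse antibody against double-stranded DNA, with no sequence preference. Penetration matters especially when comparing sizes, so I'll vary permeabilization and dilution until the contrast holds steady, and distrust bright rims. I'll draw outlines on Pdd1p in single sections, keep only well-resolved bodies, and plot the background-subtracted ratio of body to nucleoplasm against diameter, for both antibody and DAPI. These will be relative staining values. Alongside, I'll run DNase, RNase and antibody-omission controls, plus FISH for an eliminated repeat to check that both size classes contain it.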